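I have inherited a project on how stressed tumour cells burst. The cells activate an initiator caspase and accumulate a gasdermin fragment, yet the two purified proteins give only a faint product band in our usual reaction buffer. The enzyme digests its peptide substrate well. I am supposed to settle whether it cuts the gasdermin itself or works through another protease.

Most people would add enzyme and wait longer, but stressed cells can acidify, and a neutral titration would miss what happens there. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at pH 6.5, at caspase-3's site, Asp270, and appears to bypass caspase-3 in acidified cells. That evidence is thin, so I must test my own pair. I will first compare the fraction cleaved at pH 7.4, 7.0 and 6.5, each with an enzyme-free tube. Then I will measure pH inside the stressed cells and match my assay to it.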